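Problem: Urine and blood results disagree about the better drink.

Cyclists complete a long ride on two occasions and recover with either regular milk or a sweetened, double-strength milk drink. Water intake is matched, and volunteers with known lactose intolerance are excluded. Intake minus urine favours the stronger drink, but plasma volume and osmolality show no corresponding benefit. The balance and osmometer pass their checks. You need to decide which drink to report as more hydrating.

Subtracting only urine treats stool water as retained. Concentrated milk can be malabsorbed after exercise despite intolerance screening, and bowel losses may erase its apparent lead.

Weigh stools under both conditions. From water consumed, subtract urine, sweat, respiratory losses and stool water, taken as 75–90% of stool mass. Compare within riders, naming a winner only if it holds across that range.

If testing has finished, ask about bowel movements, including later diarrhoea. Label retention an upper bound, and state how much extra loss would close the gap.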